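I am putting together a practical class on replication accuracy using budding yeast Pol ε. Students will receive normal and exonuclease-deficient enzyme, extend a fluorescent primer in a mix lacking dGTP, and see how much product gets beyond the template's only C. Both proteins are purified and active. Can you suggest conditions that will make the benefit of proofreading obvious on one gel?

Try all four template bases before writing the handout. Human Pol ε gives reason to distrust C: with the other dNTPs at 200 µM, its wild type reads through, chiefly by adding A, about as well as its exonuclease-dead form. If yeast enzyme does likewise, students will conclude that proofreading achieves nothing. Reports are mixed, and yeast may differ, so your own rehearsal must decide.

1. Alongside C, prepare single-A, single-G and single-T templates, to be run without dTTP, dCTP and dATP respectively. These are the likelier choices.
2. Equalise the two enzymes' activities in complete nucleotide mix.
3. Use 200 µM of each supplied dNTP and a several-hundredfold DNA excess. Low nucleotide levels may erase the contrast.
4. Collect four samples a minute apart. The human protocol uses 37 °C, so adjust this to suit your enzyme.
5. Work out 100 × full-length / (full-length + stalled), disregarding free primer. Dilute the enzyme if this increases over time.

Give the class whichever template shows the widest reproducible gap.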